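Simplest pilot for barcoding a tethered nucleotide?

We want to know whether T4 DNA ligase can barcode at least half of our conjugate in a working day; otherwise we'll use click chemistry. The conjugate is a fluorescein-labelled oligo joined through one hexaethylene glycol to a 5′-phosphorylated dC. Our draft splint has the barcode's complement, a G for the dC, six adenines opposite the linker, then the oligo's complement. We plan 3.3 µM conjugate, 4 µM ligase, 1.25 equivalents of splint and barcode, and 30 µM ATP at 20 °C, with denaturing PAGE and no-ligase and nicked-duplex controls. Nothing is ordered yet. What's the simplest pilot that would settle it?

Your pilot has to make a negative result believable, since that would send you to click chemistry. The concentrations look adequate for that. Ligase slightly exceeds conjugate, so you need little turnover, and 30 µM ATP is about ninefold over substrate. Keeping ATP low also helps, because ligase that releases an adenylated intermediate and then recharges cannot seal it. At 20 °C, ordinary-length arms should stay annealed, and fluorescein lets you read conversion directly as a fraction of each lane.

What concerns me is the structure beside the nick. T4 ligase wraps around duplex on both sides, and your phosphate side offers one C:G pair followed by a flexible chain facing six unpaired adenines. Six is a sensible match to the linker's stretched length, but the linker cannot pair with them and has no need to lie extended. The dC may fray, and the enzyme has little helix to grip. Your nicked-duplex control would work perfectly while telling you nothing about this.

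The splint can change that geometry. With no adenines, the linker could loop out and let the dC stack against the oligo's duplex, giving a nearly continuous helix. The loop might instead obstruct the enzyme, so this isn't a guaranteed improvement, and a short spacer is a reasonable intermediate. Testing only the six-adenine version risks rejecting ligation because of one cheap, unmodified oligo.

I'd order three otherwise identical splints, with zero, two and six adenines, and run them side by side under your stated conditions with both planned controls. Sample at one hour and eight hours, and load one denaturing gel. Count only the full barcode-sized shift as product, since a slight shift is probably adenylated conjugate. If any splint reaches half, use the best one. If none does and the nicked duplex ligates, switch to click. I'm unsure which splint will win, but fairly sure this comparison is enough to make the decision.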